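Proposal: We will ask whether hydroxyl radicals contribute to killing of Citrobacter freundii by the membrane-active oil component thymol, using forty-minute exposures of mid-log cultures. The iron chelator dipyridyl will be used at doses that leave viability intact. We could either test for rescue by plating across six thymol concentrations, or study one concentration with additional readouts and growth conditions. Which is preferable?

Review: The first design infers that a process has been blocked without observing it. A blocker can behave differently under a second stress, and more concentrations only repeat that uncertainty. Should dipyridyl worsen thymol injury, six failures to rescue would look like a strong case against radicals while establishing nothing about them.

Though innocuous alone, dipyridyl can heighten the radical signal, DNA damage and death caused by a membrane-active compound in E. coli. Other groups see protection with other agents, so Citrobacter needs its own check.

Take the second design. Pair solvent and thymol with 0, 250 and 500 µM dipyridyl in three independent cultures. Record colony counts and the radical probe hydroxyphenyl fluorescein by cytometry, with unstained controls. Failed rescue is interpretable only if the chelator lowers the signal during thymol exposure. Then compare both readouts aerobically and anaerobically, without chelator.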